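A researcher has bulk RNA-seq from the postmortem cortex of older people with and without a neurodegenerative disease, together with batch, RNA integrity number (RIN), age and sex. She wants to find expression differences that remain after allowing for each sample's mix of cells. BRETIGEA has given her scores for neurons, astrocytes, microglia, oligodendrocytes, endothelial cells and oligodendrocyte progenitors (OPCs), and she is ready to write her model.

**1. Should all six scores become covariates?**

Probably not. She should expect to omit OPCs and use the other five alongside diagnosis, batch, RIN, age and sex. The software produces a score even from markers that share almost no signal. In aged cortex, its OPC markers correlate with one another at only about 0.1, against roughly 0.4–0.8 for the rest.

**2. How can she confirm that choice?**

For each type, she should find the median pairwise Pearson correlation of its top 100 markers across samples. She should then estimate composition 100 times, each time drawing 50 random markers from the top 500 (25 from 250 for OPCs), and correlate the runs. A type with a median near 0.1 and disagreeing runs is excluded. About 0.4 is usually workable, though neither value is a validated cutoff.

**3. Could she just correlate each score with its markers, or compare top-50 and top-100 scores?**

No. The first check is circular, because those markers built the score. The second uses nested lists, whose shared genes inflate agreement.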